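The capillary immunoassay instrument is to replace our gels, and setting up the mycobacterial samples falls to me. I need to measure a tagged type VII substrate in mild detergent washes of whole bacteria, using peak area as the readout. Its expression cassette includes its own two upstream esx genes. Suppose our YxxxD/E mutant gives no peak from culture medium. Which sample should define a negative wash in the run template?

I should use a cassette lacking the upstream esx pair, and give cells, supernatant and extract their own capillaries in the same run. Changing the detector does not change what detergent removes. For one ESX-5 substrate in Mycobacterium marinum, the motif mutant is lost from the medium but stays extractable, while the pair deletion is detectable only in cells. I will treat release and extraction as separate for our protein too. Setting the threshold with our motif mutant could mean calling real extracted protein background.

I need parallel intact and deletion cultures, TCA-precipitated medium, and extracts made by rotating cells in 0.5% Genapol X-080 in PBS for 30 minutes at room temperature. GroEL will track lysis, and PE_PGRS will track secretion and extraction.

Our substrate is a new case, so I will dilute the intact sample until the cellular peaks match. A persistent deletion peak in the extract, or inadequate expression, would send me to a secretion system mutant and intact-cell staining. I am looking for an extract peak from the intact construct alone, and with that I will enter the deletion as the template's negative.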